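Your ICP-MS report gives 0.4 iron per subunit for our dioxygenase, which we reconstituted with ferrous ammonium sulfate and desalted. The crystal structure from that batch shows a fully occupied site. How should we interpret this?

Most likely the bulk protein really is only partly iron-loaded, and the crystal doesn't contradict that. ICP-MS measures average iron content in solution, while electron density shows that something of about the right size occupies the site in the molecules that crystallized. I would consider these explanations, in order.

1. Iron was lost during desalting. Fe(II) often binds weakly and oxidizes readily in air, so the submitted aliquot may have lost more, especially if it had extra handling. Reconstitute anaerobically with 2 to 5 equivalents of fresh ferrous ammonium sulfate for 30 minutes on ice, then desalt once into degassed, chelator-free buffer.

2. The crystal contains another metal. Zinc, nickel or manganese from purification or crystallization reagents can fill vacant sites and refine convincingly as iron. Have these measured in both the protein and the crystallization solution. If they are present, strip the protein with EDTA, remove the chelator and reload.

3. The protein concentration was overestimated. The ratio depends directly on it, and Bradford assays can be out by twofold. Check by A280 or amino acid analysis, and confirm that the calculation used the subunit mass.

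4. The crystal overstates the loading. Crystallization can select the metal-bound form, and a high B factor can hide partial occupancy. If the iron's B is well above its ligands', refine the occupancy.

The quickest checks are that B factor comparison and an activity assay with and without 50 to 100 µM fresh Fe(II). A rise of two to threefold suggests vacant sites, while little change points towards another metal or a concentration error. For direct evidence, collect data at about 7.20 and 7.05 keV, either side of the iron edge, and see whether the anomalous peak drops at the lower energy. A site that is only partly iron will also show a drop, so on the same crystal collect at 9.70 and 9.60 keV for zinc, and across the edge of any other metal in its fluorescence spectrum.

With any repeat sample, please include the matching desalting buffer as a blank. Until then, report 0.4 iron per subunit for the solution and treat the crystallographic assignment as provisional.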